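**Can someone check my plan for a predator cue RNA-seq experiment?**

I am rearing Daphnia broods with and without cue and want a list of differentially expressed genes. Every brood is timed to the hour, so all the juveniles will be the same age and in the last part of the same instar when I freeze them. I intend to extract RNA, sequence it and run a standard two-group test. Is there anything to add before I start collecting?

**Accepted answer**

"The last part of the same instar" is what catches my eye. Premolt expression is switching on then, and broods timed to the hour can land on either side of the switch. The resulting split can dominate the transcriptome. Should your treated broods run behind, rising genes will seem repressed and falling genes induced, however many replicates you have.

At the bench, give every brood its own tube and library, with similar numbers of siblings. Pooling broods destroys the phase information for good. Rear spares, and consider an extra collection just after a molt, when a split is less likely.

Then read each brood's progress from kkv (chitin synthase 1) and nvd1 (neverland1). They are low after molting, intermediate in transition and high in premolt. Ideally, sequence all good extracts. On a tight budget, you could choose matched broods by RT-qPCR against stable reference genes, although that shortcut is untested.

Once the counts arrive, work in this order:

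1. Display both markers on a principal component plot of around 500 highly variable genes, and assign sub-stages. Use your own data, because the evidence comes from a single clone and timing varies with clone and temperature.
2. Cross-tabulate sub-stage and treatment. Above all, restrict comparisons to sub-stages with replicates from both groups. Disclose imbalance and dropped broods. With no split, keep everything.
3. Summarize the markers' variance-stabilized counts by their first principal component, and call it phase. With several collection stages, regress it on stage and take the residuals.
4. For each stage, run a likelihood-ratio test with `~ phase + treatment` as the full count model and `~ phase` as the reduced one.
5. Verify that the groups share a range of scores, or their effects cannot be disentangled. Plot adjusted against unadjusted fold changes, and review cuticle and protease hits without deleting them.

If timing itself interests you, also analyze phase as a response, since adjusting hides anything the cue does by slowing development.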